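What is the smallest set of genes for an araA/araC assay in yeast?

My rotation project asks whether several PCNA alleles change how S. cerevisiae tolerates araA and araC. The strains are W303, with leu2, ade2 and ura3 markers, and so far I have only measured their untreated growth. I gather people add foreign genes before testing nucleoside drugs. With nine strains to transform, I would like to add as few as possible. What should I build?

Two genes are enough: human ADK (adenosine kinase) and human DCK (deoxycytidine kinase). Yeast tolerates these drugs mainly because it scarcely converts them to monophosphates. Its own uptake will do, provided you use defined medium with thiamine, adenine, uracil and leucine left out.

You might be tempted to imitate labelling strains with hENT1 plus one kinase. However, DCK is relatively poor at activating araA, and yeast's adenosine kinase gives no useful sensitivity, so human ADK is the better second gene.

Put both on one LEU2 integration, driving ADK from the TEF1 promoter and DCK from the ADH1 promoter. Restore ADE2 and URA3 separately. Try each drug around 10–20 μM, spotting threefold dilutions and watching for five days. Include a kinase-free strain, and settle on a dose where the engineered parent grows but an engineered Pol δ proofreading mutant struggles. Check both kinases by western blot, since uneven expression could masquerade as a PCNA phenotype.

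The pair is sufficient in W303, but the drug assignments rest on known substrate preferences. Single-kinase strains would tell you whether each is indispensable.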